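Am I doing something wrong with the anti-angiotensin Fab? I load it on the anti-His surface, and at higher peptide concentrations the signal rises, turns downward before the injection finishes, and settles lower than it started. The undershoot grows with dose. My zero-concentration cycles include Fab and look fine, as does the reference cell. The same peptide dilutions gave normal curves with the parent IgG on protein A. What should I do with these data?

Probably not. My best bet is that peptide binding makes the Fab leave the anti-His surface faster, though the mechanism is uncertain. Angiotensin is only about 1 kDa, so losing just 2% of the Fab cancels the entire binding signal. That would explain the dose dependence, clean blanks and normal IgG curves.

Blank subtraction can't correct a loss that only happens with peptide, so replace global 1:1 fitting with separate fits. Cut each association before the downturn, fit R = Req × (1 − exp(−kobs × t)), and take ka from the slope of kobs against concentration. Fit dissociation to R = A × exp(−kd × t) + offset, allowing a negative offset for lost Fab. Then KD = kd/ka. If the rates are too fast, fit the plateaus before the downturn for KD alone.

Some bias may remain, so check that kobs is linear, kd doesn't rise with dose, and the estimates survive shifting the windows and dropping the top concentration. Report all exclusions.

If they move, amine-couple about 1,500 to 2,000 RU of Fab, giving a theoretical maximum of 30 to 40 RU, and repeat the series. The undershoot should vanish if Fab loss caused it. If coupling harms activity, use anti-Fab capture or lightly biotinylated Fab on streptavidin. The IgG data should give a reasonable per-site affinity, since the peptide is monovalent, but the Fab's may differ.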